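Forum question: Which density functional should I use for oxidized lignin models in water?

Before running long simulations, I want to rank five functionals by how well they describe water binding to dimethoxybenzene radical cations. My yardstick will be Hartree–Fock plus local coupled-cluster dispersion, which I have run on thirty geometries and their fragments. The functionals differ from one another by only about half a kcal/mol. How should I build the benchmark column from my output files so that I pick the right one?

Best answer: Dispersion is the only part of your scheme, HFLD, that needs a restricted determinant. Build the column from counterpoise-corrected unrestricted Hartree–Fock (UHF) interaction energies, then add the dispersion obtained with quasi-restricted orbitals. Taking both terms from restricted orbitals can add enough error to reorder your functionals. Distrust of UHF learned from MP2 does not apply here. Try restricted reference energies only if a complex or radical shows strong spin contamination, with ⟨S²⟩ around 0.95 serving as a loose warning. Validation is still sparse, so confirm one geometry with DLPNO-CCSD(T).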